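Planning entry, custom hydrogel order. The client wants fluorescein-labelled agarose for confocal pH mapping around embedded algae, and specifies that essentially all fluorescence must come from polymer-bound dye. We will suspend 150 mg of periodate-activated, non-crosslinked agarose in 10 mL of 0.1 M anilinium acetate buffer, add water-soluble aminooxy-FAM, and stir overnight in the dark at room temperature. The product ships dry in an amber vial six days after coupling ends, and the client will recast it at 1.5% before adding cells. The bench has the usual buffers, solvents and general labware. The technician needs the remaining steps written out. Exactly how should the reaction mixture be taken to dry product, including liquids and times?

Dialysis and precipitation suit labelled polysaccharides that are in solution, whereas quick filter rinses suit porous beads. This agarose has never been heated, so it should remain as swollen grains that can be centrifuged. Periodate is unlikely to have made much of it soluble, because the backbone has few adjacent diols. During a wash, however, only the liquid around each grain is replaced, while its bundled chains stay together. Could dye remain among them? Few diols also means few coupling sites, so even a small residue could rival the bound signal. Dissolving the grains would expose their interiors.

How stubborn that residue is, and which solvents shift it, are experimental findings that this chemistry cannot predict. Water tends to leave considerable free dye well beyond our six days, whereas DMSO dissolution followed by acetone precipitation and soaking generally leaves none measurable. Evidence is sparse, and the mechanism unsettled.

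In the dark, filter the mixture and wash with 100 mL water, 150 mL acetone, then 5 mL DMSO. Allow 90 minutes in 20 mL DMSO for complete dissolution. Precipitate fully with acetone, filter, wash with 100 mL acetone and steep overnight in another 200 mL. Filter, wash with 50 mL water then 100 mL acetone, air-dry two days and bottle. Since some mobile dye could survive, have a recast portion checked for fluorescence recovery after photobleaching.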